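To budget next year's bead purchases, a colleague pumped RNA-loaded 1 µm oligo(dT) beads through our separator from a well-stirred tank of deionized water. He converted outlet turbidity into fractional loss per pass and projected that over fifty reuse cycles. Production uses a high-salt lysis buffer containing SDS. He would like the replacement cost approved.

Treating water as the hardest capture test assumes that it keeps beads single, and that assumption can fail here. Loaded beads can gather into roughly 3–6 µm clusters within minutes in stirred water, while remaining near 1.1 µm in salty SDS buffer. Clusters are easier to catch, so his losses may be too low, with the error accumulating over every cycle. Before approval, he should remeasure loss with freshly sonicated, loaded beads in production buffer, sizing the feed every five minutes, and recalculate the budget.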